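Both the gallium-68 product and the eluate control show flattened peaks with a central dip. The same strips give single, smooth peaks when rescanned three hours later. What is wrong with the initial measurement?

The detector is almost certainly being overloaded. At the centre of each spot, events arrive faster than it can process them, and dead-time losses flatten the peak. At still higher rates, paralysis or pulse pile-up makes the recorded count fall, so the hottest point becomes a dip. Three hours later only about 16% of the gallium-68 remains, which brings it back within range. Two real species would not merge on a dry strip, and seeing the same effect in the eluate control also points to the instrument.

Don't use the initial purity figures. The main peak loses proportionally more counts than the small ones, which usually makes a good product look less pure. Use the later scans, provided the minor peaks are still measurable above background, and keep both sets with a note explaining why.

Next time, apply about a tenth of the activity. Use a 1 µL spot if you currently use much more, or dilute the product in its own formulation buffer and the eluate in the HCl used for elution, since water can encourage hydrolysis. For a strip that is already too hot, use a narrower collimator or raise the detector if your scanner allows it, bearing in mind that extra distance costs resolution. Waiting also works. Shortening the scan won't help a counting detector, because the rate is unchanged, although a shorter exposure is the right fix on a phosphor imager.

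A peak can look smooth and still be losing counts, so find your working limit by scanning one hot strip every 20 to 30 minutes. Once the detector is linear, the decay-corrected main peak area and the purity will both stop changing. Note the peak count rate at that point and set your routine loading comfortably below it. If dips persist at activities that used to scan properly, have the high voltage and energy window checked, along with the counting gas if it uses any.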